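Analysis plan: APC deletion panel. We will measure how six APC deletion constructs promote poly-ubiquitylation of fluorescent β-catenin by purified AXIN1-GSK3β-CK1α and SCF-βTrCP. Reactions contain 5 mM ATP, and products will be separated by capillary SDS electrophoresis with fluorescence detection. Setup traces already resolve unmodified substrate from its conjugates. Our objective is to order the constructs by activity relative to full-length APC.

All compared reactions, including the no-APC reference, will contain the same partially inhibitory dose of the GSK3 inhibitor CHIR-99021. At full kinase activity, the AXIN1 complex alone drives so much ubiquitylation that constructs look alike. Partial inhibition suppresses this baseline disproportionately, and can widen APC stimulation to roughly sixfold.

The provisional condition is 5 µM for 30 minutes. Because that optimum is thinly supported, we will first test full-length APC and no APC across 0 to 20 µM, with matched DMSO, at 15, 30 and 60 minutes. We will adopt the condition giving the largest fold stimulation with a quantifiable baseline and substrate remaining.

The endpoint, f, is β-catenin peak area beyond the di-ubiquitylated species divided by total β-catenin area. Each construct will be scored as [f(construct) − f(no APC)]/[f(full length) − f(no APC)] in three independent experiments. Similar scores will share a tier, subject to confirmation at 60 minutes and by phosphodegron immunoblot.

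Kinase-dead GSK3β will provide the negative control, since the inhibited reactions remain active.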